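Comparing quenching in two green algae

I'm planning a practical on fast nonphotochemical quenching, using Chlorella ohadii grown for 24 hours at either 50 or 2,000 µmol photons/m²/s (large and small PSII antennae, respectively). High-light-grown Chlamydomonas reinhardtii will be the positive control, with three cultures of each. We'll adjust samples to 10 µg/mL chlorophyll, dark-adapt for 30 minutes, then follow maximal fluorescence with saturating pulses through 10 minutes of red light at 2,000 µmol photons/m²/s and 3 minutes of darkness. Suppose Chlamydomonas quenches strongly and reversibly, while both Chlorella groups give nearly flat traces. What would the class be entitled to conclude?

Fast nonphotochemical quenching appears as a fall in maximal fluorescence in the light, followed by recovery in darkness. The Chlamydomonas response shows that the instrument and protocol can reveal this, so the question is whether something peculiar to Chlorella could conceal it.

One possibility is that cells with small antennae absorb too little light to acidify the lumen. A smaller antenna does reduce excitation per reaction centre, perhaps severalfold. However, 2,000 µmol photons/m²/s is roughly full sunlight, red light is absorbed well by chlorophyll, and self-shading at 10 µg/mL is modest and similar across samples. Ten minutes is also ample for a proton gradient that forms in seconds. More tellingly, the large-antenna cells receive forty times their growth irradiance and are flat too. Insufficient excitation cannot reasonably explain their trace. The high-light cells would need a quenching mechanism that stays idle at the very intensity to which they acclimated. Its appearance under still stronger light is not excluded, but nothing here suggests it.

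Another possibility is that Chlorella is already quenched when the reference fluorescence is recorded. Thirty minutes of darkness is much longer than the seconds to few minutes that energy-dependent quenching normally needs to relax. Sustained quenching or photoinhibition could persist, but these are different from the fast response being tested, and are unlikely to mask it completely in both groups. The initial Fv/Fm, available from the same measurement, would flag a badly depressed starting state.

The class can conclude that C. ohadii shows little or no fast, reversible nonphotochemical quenching under these conditions after either growth treatment, in clear contrast to Chlamydomonas. Its tolerance of this light therefore probably rests on other processes, although the traces do not identify them or exclude slower forms of quenching.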